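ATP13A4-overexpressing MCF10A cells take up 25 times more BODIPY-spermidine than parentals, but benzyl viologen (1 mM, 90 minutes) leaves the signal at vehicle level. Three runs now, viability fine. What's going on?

My best bet is the inhibitor. Benzyl viologen can block native uptake in other cells yet miss ATP13A4-driven uptake in MCF10A. It may act on an upstream, cell-specific step, though that is unproven.

Instead, pretreat for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone) (MGBG), a competing spermidine analog, then add 1 µM probe for two hours, checking that the signal is on scale. Blockade may be partial and isn't ATP13A4-specific, so run parentals and catalytically dead ATP13A4 (D486N) with and without it. Both should barely change. Untreated wild-type minus mutant gives the transporter-dependent signal.

Use heat-inactivated serum to limit oxidation, since aminoguanidine may disturb uptake. Recheck viability, as MGBG and excess spermidine can kill overexpressers.

Include a 4 °C control. A high signal there suggests surface binding, so wash briefly with cold buffer containing 1 mM spermidine.

If MGBG also fails, use fresh stock and read at 5, 15 and 30 minutes, in case a plateau hides inhibition.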